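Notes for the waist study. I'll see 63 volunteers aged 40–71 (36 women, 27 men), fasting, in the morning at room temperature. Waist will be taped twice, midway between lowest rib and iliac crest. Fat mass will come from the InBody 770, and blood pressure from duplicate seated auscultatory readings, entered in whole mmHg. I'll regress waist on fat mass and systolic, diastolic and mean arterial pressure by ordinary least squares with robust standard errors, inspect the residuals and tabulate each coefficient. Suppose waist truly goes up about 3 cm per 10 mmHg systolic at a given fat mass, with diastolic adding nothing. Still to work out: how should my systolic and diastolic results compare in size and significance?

As planned, the model can't give separate systolic and diastolic results. Auscultation doesn't measure mean arterial pressure, so I'd calculate it as (systolic + 2 × diastolic)/3, making the three pressures perfectly collinear.

The software will either refuse the fit or drop one pressure. If it drops systolic, the true effect reappears as about +9 cm per 10 mmHg mean pressure and −6 cm per 10 mmHg diastolic, a misleading diastolic association. If I round mean pressure to whole mmHg, the model may run, but only rounding error will separate the predictors. Both coefficients would then be erratic, with huge standard errors, and probably neither would be significant. Robust standard errors won't help.

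I'll leave out mean pressure and fit fat mass, systolic and diastolic. The usual correlation between those two pressures, roughly 0.6 to 0.7, only widens their standard errors by about 25–40%. Systolic should then come out near 3 cm per 10 mmHg and probably significant, with diastolic near zero and probably not.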